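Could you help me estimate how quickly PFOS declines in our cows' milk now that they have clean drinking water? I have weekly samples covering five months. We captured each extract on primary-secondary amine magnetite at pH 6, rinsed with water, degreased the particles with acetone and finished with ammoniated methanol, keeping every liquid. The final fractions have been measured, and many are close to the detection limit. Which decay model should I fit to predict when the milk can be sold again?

Measure the saved acetone before fitting anything. Unlike a weak anion-exchange cartridge, your sorbent can release most long-chain PFAS within 30 seconds in acetone alone. Your present numbers probably describe the residue and could suggest too early a sale date.

That distribution is inferred, so first confirm it by measuring each fraction from spiked control milk, with labelled standards added after elution. Then ship the acetone in fluoropolymer-free polypropylene containers. Once you have valid concentrations, plot their logarithms against time. If the decline is straight, extrapolate to your limit with a prediction interval.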